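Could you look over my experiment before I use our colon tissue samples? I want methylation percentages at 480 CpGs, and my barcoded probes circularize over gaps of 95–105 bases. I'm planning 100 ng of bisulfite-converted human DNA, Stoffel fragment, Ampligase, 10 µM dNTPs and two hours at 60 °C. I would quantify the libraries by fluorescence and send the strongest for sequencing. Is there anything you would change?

Yes, change the fill first. Drop to 50 nM dNTPs, lower the temperature to 50 °C and extend it to 16 hours. That looks like starvation if you go by Km, but your targets need only a few femtomoles, and 25 µL at even 5 nM contains 125. Higher concentrations can leave you with hardly any inserts, for reasons that remain unproven. Short, hot fills also tend to do worse.

Some protocols succeed with more nucleotide, and the record across labs is mixed, so test this on spare DNA. Set up your complete panel with 5, 50 and 500 nM at each of 50 and 53 °C.

Sequence every one, including the weak libraries, because a bright fluorescence reading may reflect empty circles. Tally reads with inserts, reads with fewer than five bases between arms, and unrelated reads, watching for mismatched arm pairs. Of the conditions giving plenty of inserts, use the one getting the most CpGs to 20 reads. Then deduplicate by barcode and cross-check with another methylation assay.

Budget for only about half your sites from an unbalanced pool. If you need all 480, consider multiplex amplicon sequencing.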